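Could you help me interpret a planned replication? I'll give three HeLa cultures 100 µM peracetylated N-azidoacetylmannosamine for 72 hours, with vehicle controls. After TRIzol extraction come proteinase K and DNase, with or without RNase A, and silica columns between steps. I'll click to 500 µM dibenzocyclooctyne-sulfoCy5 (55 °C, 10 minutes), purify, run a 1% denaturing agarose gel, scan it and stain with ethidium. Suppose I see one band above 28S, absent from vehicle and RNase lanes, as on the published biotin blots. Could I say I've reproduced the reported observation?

Let's start with whether changing the tag changes what we see. SulfoCy5-DBCO is roughly 1 kDa, similar to a biotin reagent, while a small RNA is roughly 30 to 60 kDa. We add a few percent in mass and a charge or two per tag, far too little to move an ordinary small RNA above the 5,000-nucleotide 28S. The same azides select the material in both methods, and skipping transfer only removes a membrane bias. Seeing the same position and controls would itself argue against an important difference.

Next we can check whether the click runs out of reagent or time. An assumed 20 µl reaction holds 10 nmol of dye, against perhaps tens to hundreds of picomoles of azide, so dye stays in excess. At a rough rate constant of 0.3 to 3 per molar per second, 600 seconds labels about 10 to 60% of sites. That affects brightness without moving the band, and the clean vehicle lane excludes appreciable azide-independent sticking.

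Now let's follow the RNase sample through its column. We have micrograms of bulk RNA beside a trace of labelled material. If a glycopeptide or other glycoconjugate needs that RNA to be retained on silica, digestion would make it wash through, and the band would vanish without having contained RNA. This could account for the whole loss, so it matters for identifying the molecule. However, it applies equally to the original workflow and does not undermine replication.

So yes, we could say we reproduced the reported observation, using fluorescent detection: a slowly migrating, azidosugar-dependent species in HeLa RNA preparations that is lost after RNase treatment and cleanup. Claiming a covalent glycan–RNA conjugate would need more, starting with digesting the clicked sample and loading it directly, without another column.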